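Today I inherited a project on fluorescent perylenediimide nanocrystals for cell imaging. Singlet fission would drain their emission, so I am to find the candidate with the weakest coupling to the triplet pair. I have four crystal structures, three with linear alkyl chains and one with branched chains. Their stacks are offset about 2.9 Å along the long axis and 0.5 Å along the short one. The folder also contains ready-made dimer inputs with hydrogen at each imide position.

I should restore the chains wherever they reach over a neighbouring core, keeping ethyl at the very least. These offsets make such contacts likely, and losing them could make a coupling look about half its proper size. Since rate scales with coupling squared, I might underestimate a fission loss roughly fourfold. The error can also run the other way, so I cannot correct the list afterwards.

Would methyl be enough? It would miss the same contacts, and its agreement with hydrogen would only reassure me falsely. Unchanged excitation energies would be equally uninformative.

I will therefore open the complete structures, find the atoms nearest each partner's π face and cut beyond them, preserving chain orientations and stacking geometry. For every candidate with contacts, I will compare capped and full-substituent couplings at one cheap level, growing the cap until they agree. The branched compound needs particular care, because the sparse computational evidence for ethyl does not establish it for branching. I will recommend the weakest coupler only if its margin comfortably exceeds my remaining truncation error.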